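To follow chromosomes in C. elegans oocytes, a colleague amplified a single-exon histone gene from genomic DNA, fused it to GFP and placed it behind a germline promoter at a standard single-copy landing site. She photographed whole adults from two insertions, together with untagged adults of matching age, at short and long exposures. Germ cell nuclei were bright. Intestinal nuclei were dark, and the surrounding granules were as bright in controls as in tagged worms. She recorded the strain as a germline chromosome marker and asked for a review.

Her conclusion is sound. The words "from genomic DNA" deserve a moment's attention, because such fragments usually bring native introns with them. Introns can add tissues to a promoter's pattern, and a germline construct may then be expressed in the intestine, possibly through binding sites for GATA factors. This histone gene has just one exon, however. Its genomic coding region is the same as its cDNA, so recloning would change nothing and there are no native introns to examine.

Predicting the pattern from the promoter was therefore appropriate, and her routine checks cover the other ways a construct can misbehave. Whole-animal pictures at a long exposure gave dim tissues a chance to appear. Two insertions agreed. A tagged histone made in the gut should collect in its nuclei, yet these were dark, and the granules matched those of animals with no tag. Calling them autofluorescence is justified.

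She should file the control images and acquisition settings with the strain record and proceed to filming meiosis.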